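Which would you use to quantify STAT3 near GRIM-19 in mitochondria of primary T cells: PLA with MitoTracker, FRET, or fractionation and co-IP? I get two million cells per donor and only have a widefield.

I'd use PLA, with an antibody counterstain in place of MitoTracker. It is the only one of the three that comfortably fits your cell numbers. Mitochondrial co-IP usually needs tens of millions of T cells, and cytosolic STAT3 easily contaminates the fraction. FRET generally means expressing tagged proteins, and the small mitochondrial STAT3 pool would be swamped on a widefield.

1. Settle about 100,000 cells per well on poly-L-lysine slides for 20 minutes. That leaves enough for duplicates and controls from each donor.
2. Fix in 4% PFA for 15 minutes and permeabilize in 0.2% Triton for 10 minutes. Titrate a mouse and rabbit antibody pair by immunofluorescence, checking that GRIM-19 looks mitochondrial.
3. After PLA, counterstain with directly conjugated TOM20 or ATP synthase antibody, checking once that this leaves counts unchanged. MitoTracker uptake often depends on membrane potential, which changes with activation. The Red CM-H2XRos form can also lower PLA counts, so if you use it, keep it to separate localization wells.
4. Take z-stacks at 0.3 µm steps with a 60x or 100x oil objective, deconvolve, and count at least 100 cells per condition.
5. Report spots per cell and per mitochondrial signal, since activated cells grow considerably. Use donors as your replicates, ideally five or more.
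6. Include single-antibody controls, GRIM-19 with another complex I subunit as a positive, and GRIM-19 with an abundant unrelated cytosolic protein to measure chance proximity. Validate once with STAT3 knockout or knockdown cells.

The main limitation is location. T cells have so little cytoplasm that many spots will overlap mitochondria by chance, and a widefield cannot distinguish inside from adjacent. You can claim mitochondria-associated STAT3/GRIM-19 proximity, but showing import needs protease protection on isolated mitochondria. Expanded T cells or Jurkat cells would supply enough for that and for a supporting co-IP, and are also good for optimizing without spending donor material.

If spots are too crowded to count, dilute the primaries or shorten amplification. If you mainly need totals across many donors, flow cytometry PLA is a good alternative, though it loses location.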